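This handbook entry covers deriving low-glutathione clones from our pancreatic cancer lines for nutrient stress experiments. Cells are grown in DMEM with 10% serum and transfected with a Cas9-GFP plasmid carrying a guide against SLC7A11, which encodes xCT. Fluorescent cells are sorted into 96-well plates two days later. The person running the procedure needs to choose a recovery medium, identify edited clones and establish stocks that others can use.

Use the usual N-acetylcysteine medium. A different approach is needed when GCLC is knocked out, because those cells cannot synthesise glutathione, die mostly by apoptosis and are cloned in fresh 3 mM glutathione with 100 µM β-mercaptoethanol. Here the target is xCT. The cells lose cystine import but retain the enzymes that make glutathione, so an alternative source of cysteine addresses the defect and prevents their ferroptotic death.

1. Add N-acetylcysteine to complete medium at 1 mM, which is about 0.163 mg per mL. It supplies cysteine without requiring xCT. Use a freshly prepared, sterile solution, because thiols oxidise during storage.
2. Move the cells into this medium at transfection and fill the collection plates with it. Edited cells become dependent as their existing transporter is lost.
3. Replace the medium every two to three days, taking care not to dislodge young colonies. This keeps the supplement available while the clones grow.
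4. Expand colonies of various sizes. Choosing only the fastest can favour unedited cells.
5. Sequence the target site and immunoblot for xCT with a validated antibody and a parental control. Growth in supplemented medium does not establish the genotype.
6. Remove N-acetylcysteine from spare wells and measure viability and BODIPY C11 oxidation, keeping supplemented wells for comparison. Expect lipid peroxidation and death that a ferroptosis inhibitor counters. Outcomes are not uniform across laboratories, so make this check for each new line.
7. Seed a confirmed clone sparsely and check that it forms colonies over about two weeks. This shows that the medium supports lasting growth.
8. Freeze early passages and write the supplement requirement on the stock record. Anyone thawing a vial should use 1 mM N-acetylcysteine from the first plating, since the dependence is permanent.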